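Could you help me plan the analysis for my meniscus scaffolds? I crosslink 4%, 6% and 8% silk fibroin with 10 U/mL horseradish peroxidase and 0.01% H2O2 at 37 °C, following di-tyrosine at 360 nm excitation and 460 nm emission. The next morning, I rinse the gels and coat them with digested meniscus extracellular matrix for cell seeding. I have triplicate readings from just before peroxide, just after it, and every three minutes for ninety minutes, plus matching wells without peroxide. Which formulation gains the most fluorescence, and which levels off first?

Ordinary baseline subtraction will answer both questions.

Extra care is needed when extracellular matrix (ECM) is in the well during the reaction. Peroxidase and peroxide together can lower its background fluorescence for roughly ten minutes, a loss that neither a starting reading nor a no-peroxide control captures. Your ECM goes on the morning after the last reading, so it cannot have affected these curves.

1. Choose the starting value, F(0), for each well. Use the reading before peroxide if the added volume was negligible. Otherwise, use the first reading after addition, so that dilution is not counted as a change in signal. Apply the same rule across the plate.

2. Calculate S(t) = F(t) − F(0) for every well. Using each well's own baseline removes the differences in starting fluorescence between silk concentrations.

3. Treat the no-peroxide wells the same way and check that they stay nearly flat. If they drift appreciably, subtract their mean change at each time from the reacting wells of the same concentration.

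4. Plot the individual curves, then the mean and standard deviation for each formulation.

5. Estimate each well's plateau by averaging its last few readings, provided the curve has flattened. If it is still climbing, report the gain at ninety minutes and run longer next time.

6. For wells that have flattened, find the time to reach 90% of the plateau, interpolating between readings. Compare plateau heights to see which formulation gains most, and compare these times to see which levels off first.

7. Repeat with independent silk preparations before generalizing, since triplicate wells from one preparation show only technical variation.

Finally, confirm gelation by tube inversion or rheology. Fluorescence follows di-tyrosine formation, but it does not establish that a scaffold is firm enough to rinse and seed.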